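Anyone purifying nanodiscs, little belted patches of membrane, would assume that discs holding two proteins run larger on a sizing column. Yet they can emerge where small one-protein discs do, probably because the second protein displaces lipid. Position alone then gives the wrong count.

I also read about blots for the enzyme TTLL11, which adds glutamate chains to tubulin. An unidentified protein of nearly tubulin's size receives chains too, and counting it makes defective mutants look active. Both readings fail because something else turns up where the expected species should run.

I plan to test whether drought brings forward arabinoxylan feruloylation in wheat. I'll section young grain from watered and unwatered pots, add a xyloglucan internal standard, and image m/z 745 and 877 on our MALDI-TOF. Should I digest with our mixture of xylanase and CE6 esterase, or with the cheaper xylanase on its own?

I too would be relying on size alone, which lumps together species whose differences cancel. As protein seems to offset lipid, a pentose plus an acetyl offsets a feruloyl, to within two daltons. The M+2 isotope closes that gap. Young wheat is so heavily acetylated that these isotopes, like the extra band, could supply most of my signal. I might report a change in acetylation as earlier feruloylation.

A gel can be run longer, but my TOF won't split 0.01 Da. So I'll use the mixture, letting its acetylxylan esterase clear the interference in both groups. I'll test that it spares a feruloylated standard, increase it until my youngest sections lose their 42 Da ladders, and require 745 and 877 to outlast 743 and 875.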